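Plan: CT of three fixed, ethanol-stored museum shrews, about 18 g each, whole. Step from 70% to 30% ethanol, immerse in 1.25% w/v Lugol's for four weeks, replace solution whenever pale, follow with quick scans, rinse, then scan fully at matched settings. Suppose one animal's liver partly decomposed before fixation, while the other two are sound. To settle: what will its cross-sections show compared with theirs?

Unstained soft tissues absorb X-rays almost equally. Lugol's supplies iodine that diffuses inward and binds to tissue, especially where glycogen and blood are abundant, so liver normally becomes bright and well defined. The stain reveals whatever structure was present at fixation. Fixation halts decay but cannot rebuild what was already lost.

Before fixation, the liver's own enzymes and bacteria from the nearby gut break down cells, loosen the tissue and may produce gas. Affected regions lose material that would bind iodine, and they develop clefts and cavities. Fluid-filled spaces will look darker than stained tissue after rinsing, and any remaining gas will look black.

The main thing that could imitate this is incomplete staining, since the animals are whole and skin slows entry. However, an 18 g shrew's trunk is only roughly 2 cm across, so iodine has about a centimetre to travel. Four weeks with replenished solution should be enough, and the quick scans show when the centre has stained. An understained animal would also look different, with a smooth dark core crossing organ boundaries and shrinking between scans. Decay leaves irregular defects that stay in place while the surrounding organs brighten. Some shrinkage from ethanol and iodine is expected, but all three animals receive the same treatment, and matched settings make their images comparable.

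The two sound shrews should therefore show bright, fairly uniform livers with crisp lobe margins and smooth, branching vessel spaces. The partly decomposed liver should look patchy and generally dimmer in the affected areas, with irregular dark gaps, ragged or collapsed margins and less distinct vessels. The extent will follow how far decay had progressed, since purely cellular changes lie below the scan's resolution. Its skeleton and better-preserved muscles should look much like those of the other two.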